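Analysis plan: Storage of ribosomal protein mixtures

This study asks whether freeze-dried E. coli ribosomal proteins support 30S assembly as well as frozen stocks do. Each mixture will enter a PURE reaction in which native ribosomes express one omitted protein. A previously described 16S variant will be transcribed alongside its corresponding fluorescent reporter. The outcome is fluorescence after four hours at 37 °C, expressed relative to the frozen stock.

Reporter translation by native ribosomes could make damaged stocks look functional. Because leak is inconsistent between laboratories (undetectable to approximately 10%), we will first measure it locally as candidate-reporter output divided by normal-reporter output, using native ribosomes alone.

If it exceeds background, we will try complementing both the standard strong Shine–Dalgarno sequence and the native 16S anti-Shine–Dalgarno sequence, which can reach background (approximately 2%). Adoption requires a retest showing lower leak and a higher engineered-to-native output ratio. Translation of other messages by engineered subunits will not disqualify a pair.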